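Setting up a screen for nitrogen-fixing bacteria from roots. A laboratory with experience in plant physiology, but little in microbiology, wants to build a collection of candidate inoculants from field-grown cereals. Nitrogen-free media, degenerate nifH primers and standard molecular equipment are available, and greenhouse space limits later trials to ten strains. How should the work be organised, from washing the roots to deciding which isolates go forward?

I would enrich in semi-solid nitrogen-free media, then rank isolates by nitrogenase activity, since growth alone often reflects nitrogen scavenging.

Wash fresh roots in sterile saline, surface-sterilising a portion if you want endophytes. Macerate, dilute serially and inoculate NFb (malate) and LGI (sucrose). After 4 to 7 days at 30 °C, subculture pellicles twice, streak to purity, confirm pellicle formation and freeze in 20% glycerol at −80 °C.

Screen by nifH PCR, with Azospirillum brasilense and E. coli as controls, and sequence the products. Treat positives, especially faint ones, as provisional until activity is shown, since trace DNA from other bacteria can give the right sequence even after restreaking. Use 16S sequencing to flag duplicates and potential pathogens, especially Klebsiella pneumoniae and the Burkholderia cepacia complex.

Have a gas chromatography laboratory measure acetylene reduction, including strong pellicle formers that failed PCR. Advance ten active, diverse strains that colonise your cereal's seedlings in tubes.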